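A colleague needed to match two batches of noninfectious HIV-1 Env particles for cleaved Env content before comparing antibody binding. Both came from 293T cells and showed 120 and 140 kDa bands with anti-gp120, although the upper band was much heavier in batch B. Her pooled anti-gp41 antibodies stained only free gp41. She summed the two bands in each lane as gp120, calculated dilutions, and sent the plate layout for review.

The dilutions should wait, because batch B probably contains much less cleaved Env than calculated. Uncleaved gp160 can migrate at 140 kDa and escape an antibody pool that readily detects free gp41. She should test that band with a strain-compatible antibody against the membrane-proximal external region, such as 2F5 at 2 µg/ml, beside gp160 and Env-free controls. Weak but specific reactivity supports precursor, as do products near both 60 and 90 kDa after complete PNGase F treatment. If these checks agree, she should match batches on the unsaturated, background-subtracted lower band and note that their unequal precursor content may affect binding.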